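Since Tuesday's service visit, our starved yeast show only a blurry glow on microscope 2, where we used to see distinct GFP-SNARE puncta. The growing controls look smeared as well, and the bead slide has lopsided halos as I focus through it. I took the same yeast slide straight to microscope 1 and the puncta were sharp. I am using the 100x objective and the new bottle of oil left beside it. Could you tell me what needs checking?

The fault is in microscope 2's optics or oil, and lopsided halos point first to something left tilted or off-centre during the service. Check that the 100x is screwed fully home, the nosepiece clicks into position and the stage insert sits flat. Withdraw any DIC prism, and make sure the filter cube and any magnification changer are fully engaged.

Next, suspect the oil. A bubble or a mixture of old and new oils can also skew the halos, whereas the wrong oil alone usually gives round rings that differ above and below focus. Clean the objective and bead slide with lens tissue and approved cleaner, then use microscope 1's oil, provided it suits this objective. Set any correction collar to 0.17 mm for #1.5 coverslips. Recheck a bead in the centre of the field after each change.

If the halos persist, try another high-power objective. Sharp beads implicate the 100x, which you can confirm on microscope 1 if compatible. If both objectives give skewed halos, try another filter cube, since a badly seated dichroic can distort the image.

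Should that fail, send the engineer bead z-stacks from both microscopes and request a return visit, leaving the internal alignment to them. Use microscope 1 meanwhile, and repeat anything imaged on microscope 2 since Tuesday.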